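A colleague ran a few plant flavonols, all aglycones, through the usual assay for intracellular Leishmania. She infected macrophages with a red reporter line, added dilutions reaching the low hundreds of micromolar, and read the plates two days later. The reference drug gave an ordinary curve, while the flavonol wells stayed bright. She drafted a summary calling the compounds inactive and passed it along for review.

Most people would first add a wash and subtract a compound-in-medium blank. Neither reliably settles this. Flavonol aglycones can produce red background in macrophages from tens of micromolar, probably because the cells retain fluorescent compound. A well can lose parasites and stay bright, so "inactive" is premature.

She should repeat the treatment on chamber slides, fix, stain with Giemsa and examine 200–500 macrophages per culture. Percent infected multiplied by mean amastigotes per infected cell gives an index. Fitting 100 × (1 − treated index/vehicle index) against concentration gives the IC50.

Because interference thresholds are poorly established, she should also read washed, uninfected macrophages exposed to each dose. Fluorescence is unusable wherever their background exceeds vehicle variation or infected wells get brighter with dose. The remaining points support an IC50 only if they span 50% inhibition.

Her reference curve shows that the reporter responds, but says nothing about light from the flavonols. If counting reveals activity, she should measure host toxicity over the same exposure before calling it selective.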